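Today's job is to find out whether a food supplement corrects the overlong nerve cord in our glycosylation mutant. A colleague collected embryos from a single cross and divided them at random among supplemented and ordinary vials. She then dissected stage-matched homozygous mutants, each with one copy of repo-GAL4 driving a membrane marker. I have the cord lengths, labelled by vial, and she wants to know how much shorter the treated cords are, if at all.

Do the untreated larvae make a fair baseline? repo-GAL4 disrupts repo and can itself lengthen a mutant cord, which matters when only one side of a comparison carries it. Here both diets received the same genotype from one cross, so the driver cannot account for a difference between them. I'll do the ordinary analysis. I'll average lengths within each vial, subtract the supplemented mean from the untreated mean, and calculate a confidence interval with vials as replicates. An interval wholly above zero will mean that the supplement shortens cords in this stock.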